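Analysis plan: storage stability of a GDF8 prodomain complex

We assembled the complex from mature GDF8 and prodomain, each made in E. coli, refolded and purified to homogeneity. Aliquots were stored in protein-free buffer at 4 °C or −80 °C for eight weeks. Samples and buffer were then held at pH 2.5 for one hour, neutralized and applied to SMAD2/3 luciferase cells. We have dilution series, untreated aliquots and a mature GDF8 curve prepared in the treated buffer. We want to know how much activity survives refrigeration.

We will read activity directly from the standard curve. That approach can overestimate ligand in partially purified conditioned medium, where acid may also activate host proteins such as latent TGFβ. Such preparations call for an acid-treated mock purification and for counting only what a selective antagonist, such as GASP1, blocks. Our complex was assembled from pure, bacterially expressed proteins, so it has no source of latent host growth factors. The standards also share any effect of the treated buffer.

The analysis will proceed as follows.

1. We will fit a four-parameter logistic curve to the standards and retain sample wells within its non-saturating range.
2. We will convert each response to a concentration, multiply by the dilution factor and average the dilutions after checking that they agree.
3. We will calculate percent retention as 100 × refrigerated activity ÷ frozen activity, with uncertainty estimated from separately stored aliquots.
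4. We will report untreated aliquots separately to show any loss of prodomain inhibition.

Results will be expressed as mature GDF8 equivalents, since activity does not measure the mass released.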